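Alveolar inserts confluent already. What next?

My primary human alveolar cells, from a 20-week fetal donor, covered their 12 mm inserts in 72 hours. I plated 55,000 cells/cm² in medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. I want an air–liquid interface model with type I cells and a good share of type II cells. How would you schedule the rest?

Best answer: Leave medium on top until day 14. The early sheet is mostly type I-like, and type II cells gather on it afterward, reaching roughly a tenth of the total. Going to air at confluence leaves you with fewer. Once they are established, drain the upper chamber and give them another week or two in the same medium, fed from below, to develop junctions and surfactant production. If rushed, use seven days for each phase. Support for these dates is slim, so follow HTII-280+ cells per total nuclei on spare inserts.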